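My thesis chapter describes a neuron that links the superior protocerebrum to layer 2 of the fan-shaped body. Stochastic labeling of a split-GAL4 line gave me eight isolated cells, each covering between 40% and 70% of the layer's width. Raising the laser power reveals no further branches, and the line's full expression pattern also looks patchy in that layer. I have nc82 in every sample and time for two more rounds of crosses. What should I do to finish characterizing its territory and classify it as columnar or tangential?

Spend the crosses on an independent driver, ideally sharing neither half of your split. A line can apparently cut short the arbors it labels, making a tangential neuron look columnar. Extra laser power only argues against faint branches, and the full pattern comes from the same driver, so neither shows normal growth.

Keep your reporter and protocol, and recognize the cell by its soma, tract and protocerebral arbor. If it fills the layer in the new line, describe the full extent. If partial coverage recurs, accept it, since many neurons normally occupy part of a layer.

While the flies develop, map your arbor edges against nc82. Variable edges that disregard anatomical boundaries add to the suspicion. Also measure the fraction of the layer covered by known types in your line, including in crowded samples, and compare with other lines. Several types falling short only in yours would implicate it.

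This concern rests on sparse evidence, so let those checks decide. If you get no confirmation, write that you saw eight cells in one line, note that coverage may be underestimated, and leave the classification putative.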